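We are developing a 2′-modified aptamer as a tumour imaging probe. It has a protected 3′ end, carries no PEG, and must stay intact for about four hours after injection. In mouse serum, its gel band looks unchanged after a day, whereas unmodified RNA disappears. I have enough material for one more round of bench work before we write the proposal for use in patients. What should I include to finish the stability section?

Spend that material on human sera. Mouse serum may not predict them, and a probe can decay over ten times faster in one person's serum than in another's. Your RNA control cannot reveal a mild serum, because almost any serum destroys it.

Obtain three or more independent sera without heat inactivation, and do not pool them. Order a clinically validated aptamer of similar chemistry, such as pegaptanib's end-protected oligonucleotide without PEG. Incubate it in parallel with your probe at 37 °C, matching concentrations and serum fractions. For time zero, quench the serum before adding aptamer. Sample at 5, 15 and 30 minutes and at 1, 2, 4, 8 and 24 hours.

Fit the full-length fraction on denaturing gels to exp(−kt), and report half-lives, 0.693/k, serum by serum. Go ahead if the probe at least equals the reference in the harshest serum, covers your four hours in ordinary sera, and still binds. This rule has limited evidence behind it, so repeat close calls. Circulation time also depends on renal clearance and needs measuring in vivo.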